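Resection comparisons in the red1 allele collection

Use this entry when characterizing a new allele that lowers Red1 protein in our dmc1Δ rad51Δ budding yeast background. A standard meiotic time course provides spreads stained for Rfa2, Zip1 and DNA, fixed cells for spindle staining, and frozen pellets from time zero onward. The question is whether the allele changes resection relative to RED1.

Do not report whole-nucleus Rfa2 as resection. Lowering Red1 favors large RPA clumps in DAPI-poor regions, and these form without resected DNA.

1. Process a rad50S partner for each allele. Its unresected breaks reveal aggregates that break-free controls might miss.
2. Take Zip1-positive nuclei from times before spindle separation, because low-Red1 cells can leave prophase.
3. Mask chromatin without filling or dilating, since either captures clumps.
4. Set clump area and DAPI thresholds on rad50S, then apply them blind. Brightness alone could reject long tracks.
5. Record clump frequency in at least 100 nuclei per strain, plus their share of background-subtracted signal, to gauge contamination.
6. Calculate chromatin intensity outside clumps minus retained area times background per pixel. Include clump-bearing nuclei to avoid selection bias.
7. Confirm that corrected rad50S approaches baseline and differences withstand threshold changes. The masking is unvalidated, so infer nothing if either check fails.
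8. Judge tract length by hotspot Southern blot. Long tracts destroy restriction sites, so divide signal above the parental band by lane signal and subtract the time-zero fraction. Quantify breaks separately, as Red1 affects them too.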